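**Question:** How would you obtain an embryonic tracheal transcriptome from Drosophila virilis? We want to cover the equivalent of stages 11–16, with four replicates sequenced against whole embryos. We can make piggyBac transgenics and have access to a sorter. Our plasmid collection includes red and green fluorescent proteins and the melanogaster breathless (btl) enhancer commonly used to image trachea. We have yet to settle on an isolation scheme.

**Best answer:** The tempting route lets a familiar marker define a cell type in a new setting. Yet "specific" only ever means specific among the things someone examined, and a selection collects the unexamined ones as well. In sepsis, beads against the granulocyte marker CD66b also pull down monocytic cells. The product looks pure when retested for CD66b, although its RNA comes from two lineages.

A uniformly green sort could reassure you just as falsely. In melanogaster, a direct btl reporter marks amnioserosa, lateral ectoderm and endoderm along with trachea and midline, and sorting enriches trachealess only about twofold. For virilis this is a suspicion, but if it holds, you would report gut and ectodermal genes as tracheal.

I would therefore not build the project on btl alone, or count on a midline control to rescue it. Make a second line with an independent tracheal enhancer in the other colour. Examine both at high gain throughout whole embryos at every stage you'll collect, looking for overlap confined to trachea. Then pilot single- and double-positive sorts at several thresholds. Use qPCR against whole embryos for trachealess, markers of all other labelled tissues, and twist for mesodermal carryover. A usable scheme should enrich trachea well above the rest. If none does, label the dataset reporter-positive and confirm candidates by staining.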